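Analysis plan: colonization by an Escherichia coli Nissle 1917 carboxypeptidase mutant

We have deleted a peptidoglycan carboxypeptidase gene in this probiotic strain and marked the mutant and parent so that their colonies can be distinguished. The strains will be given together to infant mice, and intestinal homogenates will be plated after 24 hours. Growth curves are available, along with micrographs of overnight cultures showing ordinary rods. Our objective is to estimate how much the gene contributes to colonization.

The primary comparison will be between mice given both strains in stationary phase and mice given both in exponential phase. Ordinary rods in overnight culture do not exclude deformity during growth, and dosing only those cells could make a severe defect look slight.

Harvests will follow each strain's growth curve. We will measure length, width, and branching in the actual inocula, equalize viable doses by plating, and handle both arms identically.

Each pup's competitive index (CI) will be its recovered mutant/parent ratio divided by the plated ratio of its own inoculum. We will compare mean log10(CI) directly between arms and back-transform the difference to a ratio of geometric means with a confidence interval. Parallel broth competitions will assess general costs, and brief bile challenges will assess fragility.

Every CI will be reported with its phase. A difference will be described as dependence on inoculum growth phase, which has too little precedent to assume beforehand. We will conclude that the gene contributes little in infant mice at 24 hours only if both arms lie near one.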